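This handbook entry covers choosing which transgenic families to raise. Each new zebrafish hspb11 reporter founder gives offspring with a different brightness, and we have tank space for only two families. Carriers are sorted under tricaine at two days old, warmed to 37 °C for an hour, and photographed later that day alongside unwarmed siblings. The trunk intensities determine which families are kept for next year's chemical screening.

1. Wash out the sorting anesthetic and confirm that swimming resumes before warming. Induction seems to require muscle hyperactivity, so tricaine during heating makes good families look unresponsive.
2. Immobilize embryos only for photography, 4–5 hours afterward, when fluorescence has developed.
3. Rank families by mean warmed intensity divided by mean unwarmed intensity, because brightness alone does not show inducibility.
4. Check the finalists with a parallel pair anesthetized during treatment, expecting a ratio around one. The evidence covers just one line, and new insertions could differ.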